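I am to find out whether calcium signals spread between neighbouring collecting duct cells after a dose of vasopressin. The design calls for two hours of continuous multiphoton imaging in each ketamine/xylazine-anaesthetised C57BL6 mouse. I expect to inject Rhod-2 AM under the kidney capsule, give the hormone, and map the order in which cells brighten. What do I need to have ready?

My first need is labelled ducts, and subcapsular Rhod-2 AM leaves them nearly dark, even with sulfinpyrazone. What works for short recordings is micropuncture: 10 µM dye through a roughly 2 µm tip into a superficial tubule or the adjacent interstitium, at 5–10 nl/min for 15–20 minutes.

That loading is patchy, which matters for my map. A poorly loaded neighbour could look like the place where a signal stops. Two hours also goes beyond the short sessions the method is known to suit. I will therefore check in a pilot that adjacent cells are labelled, that they stay labelled, and that they still answer local ATP at the end.

Some cells also flash spontaneously to about three times their resting fluorescence, so two neighbours brightening in turn need not reflect vasopressin. I will record equally long periods before and after dosing, and compare peak size and frequency with vehicle-treated mice.

If the pilot gives lasting, continuous labelling, I will proceed with micropuncture. Otherwise, I will try a genetically encoded indicator first.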